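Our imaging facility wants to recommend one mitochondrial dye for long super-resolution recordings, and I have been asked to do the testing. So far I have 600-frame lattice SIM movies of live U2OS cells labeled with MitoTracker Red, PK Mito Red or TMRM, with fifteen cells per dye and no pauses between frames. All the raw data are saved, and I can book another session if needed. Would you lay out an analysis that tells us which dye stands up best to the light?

The key decision is where you measure. Mitochondria injured by light can shed dye, which collects in the endoplasmic reticulum (ER) and carries on emitting. Whole-cell readings then exaggerate usable signal, even after background correction, and can put your dyes in the wrong order.

1. Confirm that illumination and initial cell brightness were comparable. If necessary, reacquire with adjusted loading concentrations.

2. If your reconstruction rescales frames, take intensities from the averaged raw images of each time point.

3. Mark a fixed boundary for every cell and a neighboring cell-free patch.

4. Build a mitochondrial mask for all 600 frames. Lightly blur a copy and recompute Otsu's threshold each time, using the same rule for every dye. A static mask loses moving mitochondria, while a constant threshold drops fading pixels and hides loss.

5. Review masks from the beginning, middle and end. If ER enters or faint mitochondria vanish, cut the curve there or segment an independent mitochondrial marker.

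6. On unblurred data, obtain means for mitochondria (M), the whole cell (C), cytoplasm outside a slightly dilated mask (O) and background (B).

7. Graph [M(n) − B(n)]/[M(1) − B(1)] over frame n, together with the same expression for C. Base your ranking on frames to 20% mitochondrial loss and retention at frame 600.

8. Track (O − B)/(M − B). An increase points to redistribution, as does early brightening or a whole-cell curve above the mitochondrial one. Use your extra session to verify this with an ER marker and line profiles.

9. Score phototoxicity in the reconstructions as frames until the full width at half maximum across mitochondria reaches 125% of baseline.

10. Nudge the thresholds up and down and confirm that the order holds, because neither the masking nor the ratio is formally validated.

Describe the result to users as usable signal on your system, since it combines bleaching, leakage and dilution by swelling. Measuring photochemical bleaching alone would require immobilized dye.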